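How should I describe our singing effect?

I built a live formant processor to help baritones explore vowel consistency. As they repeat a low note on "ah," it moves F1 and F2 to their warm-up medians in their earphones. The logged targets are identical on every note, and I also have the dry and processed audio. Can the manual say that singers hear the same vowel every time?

Those logs arise when your processor estimates a formant and writes down where it intends to put it. The sound comes from imperfect filters acting on that imperfect estimate. Since a singer's repetitions are already close together, the errors can be a large share of the differences you hoped to erase.

With speech, around half the measured deviation can survive. Evidence is narrow and may not carry over to singing, so get your own figure.

Run the dry and processed audio through a separate offline tracker, averaging over 40–60% of each vowel. Express both formants as c = 1200 × log2(F / warm-up median), with medians also measured offline. Each note's distance is sqrt(c1² + c2²). For each singer, mean processed distance divided by mean dry distance is the fraction remaining.

Check that unshifted playback gives about 1, and inspect the tracks, because measurement errors and constant offsets can inflate the fraction. Put the measured reduction in your manual, and describe the effect as partial unless the audio shows otherwise.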